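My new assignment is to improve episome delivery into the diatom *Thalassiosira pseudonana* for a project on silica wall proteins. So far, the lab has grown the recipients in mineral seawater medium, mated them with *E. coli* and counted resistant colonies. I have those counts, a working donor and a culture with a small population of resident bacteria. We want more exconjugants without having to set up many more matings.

I should look at how the recipients are fed. In *Phaeodactylum*, four days on ½×L1 agar containing 5% LB approximately doubles both cell yield and exconjugants per cell, despite low levels of bacteria. Staying with minerals alone could therefore be costing us colonies, although I cannot assume another species responds alike. I will grow triplicates in our medium with and without 5% LB, examine them for bacterial overgrowth and count the harvests. Then I will mate equal diatom numbers with one donor preparation, adopting LB only if it helps.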